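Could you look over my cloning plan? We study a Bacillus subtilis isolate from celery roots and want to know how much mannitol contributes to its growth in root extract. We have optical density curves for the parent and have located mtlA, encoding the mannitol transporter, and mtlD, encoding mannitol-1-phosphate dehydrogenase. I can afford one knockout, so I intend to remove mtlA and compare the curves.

Delete mtlD in frame instead, after checking that the genome offers no likely replacement. Without MtlA, another phosphotransferase system might still supply the dehydrogenase, making mannitol seem unimportant. I cannot say whether your isolate has such a route. Verify the block by giving washed cells only mannitol for 72 hours, with parent and no-carbon controls.

Then measure sensitivity separately, because trapped mannitol phosphate can inhibit growth. Grow the mutant in mannitol-free broth with and without mannitol added at your extract's concentration. If the addition reproducibly shrinks the area under the curve, your extract comparison reflects both inhibition and lost nutrition.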